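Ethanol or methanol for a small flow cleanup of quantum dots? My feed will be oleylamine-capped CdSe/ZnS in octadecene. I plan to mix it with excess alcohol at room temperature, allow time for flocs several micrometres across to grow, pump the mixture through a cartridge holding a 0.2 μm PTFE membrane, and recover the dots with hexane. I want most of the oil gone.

Best answer: Whenever a precipitate has to stay put in a moving liquid, ask what holds it. If the passages are wider than the particles, they have to stick, and insolubility doesn't guarantee that. In a bed of coarse silanized beads, for example, dots flocculated by ethanol are poorly retained. Capture there needs an undissolved oil film on the glass.

Your cartridge has no such wide passages. Flocs of several micrometres cannot pass a 0.2 μm membrane, so it doesn't matter whether they adhere. You just need a solvent that precipitates the dots and carries the oil through, and ethanol dissolves octadecene much better than methanol does.

Use enough ethanol to dissolve the oil, filter, rinse the cake with a little more, and take up the dots in hexane.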